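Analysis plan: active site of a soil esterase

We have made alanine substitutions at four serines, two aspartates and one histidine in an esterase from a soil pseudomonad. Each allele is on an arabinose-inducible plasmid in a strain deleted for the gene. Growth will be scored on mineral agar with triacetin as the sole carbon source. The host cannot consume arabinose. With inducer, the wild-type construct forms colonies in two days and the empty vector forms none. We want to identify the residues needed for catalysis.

We will score the mutants under induction, as usual.

Induction can conceal a catalytic defect when cells need only traces of the pathway's product. In a biotin complementation test, for example, an abundant but crippled esterase can meet the whole requirement, so mutants must be scored at the lowest expression that lets the wild type grow well. Our cells must obtain all their carbon and energy by hydrolyzing triacetin. A trace of residual activity cannot sustain normal growth at that demand, and withholding inducer could starve even cells with a functional enzyme.

The work will proceed in six steps.

1. We will pour triacetin mineral agar containing the plasmid's antibiotic and the arabinose concentration that already supports the wild type. Matching plates with succinate in place of triacetin will test viability under induction.
2. We will wash three independent transformants of each construct in carbon-free medium and adjust them to equal density.
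3. We will spot tenfold dilutions on both media, including the wild type and empty vector on every plate.
4. We will record growth on days two and four. A run will count only if both controls grow on succinate and, of the two, only the wild type grows on triacetin.
5. Mutants that grow on succinate but poorly or not at all on triacetin will be catalytic candidates. Those that match the wild type probably retain their catalytic residues. Any that fail on succinate will be left unscored while we check for toxicity.
6. We will purify the candidates, check their folding, and compare their initial rates with the wild type across an enzyme dilution series, because an unstable protein would also fail on plates.

We will report a residue as probably catalytic when its replacement leaves a folded protein with severely reduced activity.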